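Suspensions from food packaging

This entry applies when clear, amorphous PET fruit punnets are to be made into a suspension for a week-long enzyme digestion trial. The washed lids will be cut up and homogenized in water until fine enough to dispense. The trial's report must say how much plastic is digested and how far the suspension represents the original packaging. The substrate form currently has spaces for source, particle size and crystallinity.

1. Save an unground piece of lid. Prolonged wet homogenization lowers the mobile amorphous fraction of amorphous PET film and raises the rigid one without significantly changing crystallinity, so the present form would miss the change.
2. Run that piece and dried suspension solids on a differential scanning calorimeter calibrated for heat capacity. Use the first heating, because melting destroys the evidence of processing.
3. Divide the per-gram heat-capacity step at the glass transition by 0.405 J/(g·K). This gives the mobile fraction, the only one that produces the step.
4. Find crystallinity from the per-gram enthalpies as (melting − |cold crystallization|)/(140 J/g). Subtract it and the mobile fraction from 1 to obtain the rigid fraction.
5. Compare the two samples. A lower step with matching crystallinity shows that mobile material has become rigid.
6. Keep the batch even if it has shifted, since a resulting loss of digestibility is not established for homogenized film.
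7. Add both sets of fractions to the form, start the trial, and report the yield as that of homogenized packaging.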